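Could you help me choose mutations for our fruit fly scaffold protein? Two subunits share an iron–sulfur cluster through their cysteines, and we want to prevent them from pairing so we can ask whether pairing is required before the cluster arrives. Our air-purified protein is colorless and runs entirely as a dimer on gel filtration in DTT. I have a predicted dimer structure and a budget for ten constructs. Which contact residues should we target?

Most people would start by mutating the predicted contact surface, but your apo dimer may not exist. Colorless stray metal can bridge those cysteines despite DTT. First, incubate overnight at room temperature in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, and compare sizes with untreated protein at matched concentrations. Spend one construct on a bridging-cysteine-to-alanine mutant, checking its fold. Then remove the chelator and restore cluster anaerobically. If both are monomers and only wild type regains a colored dimer, cluster binding drives pairing. Screen contacts if dimers survive mutation and verified stripping.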